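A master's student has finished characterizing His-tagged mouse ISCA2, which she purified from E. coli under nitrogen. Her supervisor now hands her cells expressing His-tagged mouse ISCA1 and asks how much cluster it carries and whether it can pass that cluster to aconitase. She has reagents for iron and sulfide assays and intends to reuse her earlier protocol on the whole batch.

**1. What should she change?**

She should split the cells and purify them in air and under nitrogen with identical buffers. Unlike ISCA2, ISCA1 can precipitate without oxygen, yet stay soluble in air with most of its [2Fe–2S] sites filled and able to donate. Findings differ among laboratories, so she needs her own comparison.

**2. How does she choose between the preparations?**

She compares UV-visible spectra first, since elemental assays can miss a cluster that air has converted or relocated. Different spectra send her back to nitrogen. Matching spectra let her choose by cluster recovery, calculated as moles of soluble monomer × occupancy / 2. For one [2Fe–2S] per dimer, occupancy is the lower of iron and sulfide per monomer. If air alone works, she needs independent evidence of cluster type, such as Mössbauer spectra of induced versus uninduced ⁵⁷Fe-labeled cells.

**3. Can a donor purified in air be assayed in air?**

No, those are separate decisions. She should run transfer anaerobically, with at least four irons per apo-aconitase and DTT to provide electrons for forming [4Fe–4S].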